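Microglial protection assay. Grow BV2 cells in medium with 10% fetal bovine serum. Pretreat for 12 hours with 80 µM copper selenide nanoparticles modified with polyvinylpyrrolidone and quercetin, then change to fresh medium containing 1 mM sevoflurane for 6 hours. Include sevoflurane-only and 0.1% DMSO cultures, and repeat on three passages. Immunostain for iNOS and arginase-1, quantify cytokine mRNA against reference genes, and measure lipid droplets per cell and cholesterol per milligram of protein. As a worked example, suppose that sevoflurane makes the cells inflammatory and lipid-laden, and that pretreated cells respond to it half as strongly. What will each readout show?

Let's start with what these assays assume. Protein and enzymatic cholesterol assays were built for ordinary biological samples with little foreign redox activity, whereas our cells carry copper selenide and quercetin. These could inflate a BCA reading or consume the peroxide that reports cholesterol. But we change the medium, wash and dilute the lysate, leaving roughly micromolar material against abundant protein and an efficient peroxidase. That is unlikely to fake a halved response, and a cholesterol spike into pretreated lysate would check it.

Ordinary dosing also assumes that the drug stays put, while sevoflurane evaporates. Unless we seal the vessels, 1 mM is only the starting concentration. Still, both exposed groups lose it alike, and we have supposed that enough remains to cause a response.

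So we expect sevoflurane alone to raise iNOS staining, lower arginase-1, raise inflammatory transcripts such as TNF-α, IL-1β and IL-6, and increase both droplets per cell and cholesterol per milligram. DMSO cultures should stay at baseline. Pretreated cells should lie roughly halfway between on each readout, with arginase-1 partly restored. For illustration, a fivefold cytokine level would become threefold, and a 40% cholesterol rise would become about 20%.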